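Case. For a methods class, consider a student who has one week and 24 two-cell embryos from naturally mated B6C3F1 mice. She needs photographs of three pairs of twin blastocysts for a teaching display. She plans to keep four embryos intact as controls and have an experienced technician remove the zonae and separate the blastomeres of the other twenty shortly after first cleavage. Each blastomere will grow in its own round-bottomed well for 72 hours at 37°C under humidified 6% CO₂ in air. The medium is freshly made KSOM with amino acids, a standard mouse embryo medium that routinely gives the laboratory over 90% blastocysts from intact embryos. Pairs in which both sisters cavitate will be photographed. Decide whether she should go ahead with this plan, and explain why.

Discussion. Her goal is three photographable pairs from twenty split embryos, so the question is whether anything could push success below about one pair in seven, or make a failure look like success.

Arrest at the two-cell stage would do it, but embryos from B6C3F1 mothers are known to culture well, and this medium already gives the laboratory over 90% blastocysts. Atmospheric oxygen is less favourable than reduced oxygen, yet hybrid embryos ordinarily cavitate in it. Removing the zona allows embryos to stick together or their cells to spread apart, but individual round-bottomed wells prevent the first and discourage the second. Handling damage is possible, though an experienced technician should lose few.

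Timing also fits. Seventy-two hours after an early two-cell split is roughly four days after fertilisation. Half embryos generally cavitate on about the normal schedule, simply with fewer cells, so she can finish within the week.

Could something other than twin blastocysts give the same photograph? Separate wells preserve the identity of the sisters, so accidental aggregation is no explanation. A half embryo can, however, cavitate with very few inner cells, and sisters can differ in their ability to form a fetus. Cavitation would not distinguish those cases. That would matter if she were claiming equal developmental potential, but her display needs only recognisable small blastocysts, and an inner cell mass can usually be seen in the photographs she is already taking.

The numbers leave plenty of room. If each blastomere has a 70% chance of cavitating, and sisters behave independently, she should get about ten pairs. Even at 50% she would expect five, with roughly a nine in ten chance of at least three. These rates are illustrative, but isolated mouse two-cell blastomeres generally do well, and any tendency for sisters to share their fate would increase the expected number of pairs. The four intact embryos provide a reasonable check for a gross culture failure.

She should go ahead exactly as planned, and I think she is very likely to get her photographs.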